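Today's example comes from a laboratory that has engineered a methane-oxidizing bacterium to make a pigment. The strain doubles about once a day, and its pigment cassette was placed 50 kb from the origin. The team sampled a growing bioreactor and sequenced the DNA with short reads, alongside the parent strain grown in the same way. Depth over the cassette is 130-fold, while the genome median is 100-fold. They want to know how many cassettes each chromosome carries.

Read depth arises from sampling all the DNA in the culture, including chromosomes that are only partly copied. Regions near the origin are copied first, so they contribute more reads. Dividing by the genome median therefore mixes copy number with position.

You may object that these cells grow too slowly for that to matter. But in steady growth, the origin-to-terminus ratio is 2^(C/τ), where C is replication time and τ is doubling time. A slow grower may also replicate slowly. If copying takes three quarters of a doubling time, the origin reads about 1.7 times the terminus and 1.3 times the median, with no duplication at all.

So divide cassette depth by the depth of unique sequence within 10 kb, excluding the homology arms and anything in the vector. A ratio near 1 supports one copy. Then plot the parent's depth along the chromosome and look for the same rise toward the origin. We have little evidence on fork speeds in slow growers, so let that plot tell you the bias.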